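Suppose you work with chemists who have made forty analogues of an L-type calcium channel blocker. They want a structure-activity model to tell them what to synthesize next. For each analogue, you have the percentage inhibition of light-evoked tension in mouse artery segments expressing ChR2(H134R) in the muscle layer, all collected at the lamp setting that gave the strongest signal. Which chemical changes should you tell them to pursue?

Light-evoked tension reports on L-type channels only when the light is dim. A little light depolarizes the muscle and opens those channels. A lot of light apparently brings in enough calcium through ChR2 to do without them. So your best analogue may remove only a small part of the force, and your model will be fitting differences squeezed toward zero. Before advising anyone, you need to choose the intensity properly and measure again.

Start by measuring 470 nm irradiance where the tissue sits. You need steady output down to 0.01 mW/mm², which may take neutral density filters. Record plateau tension from there to about 7, crowding your points below 0.2. Give each exposure seven continuous minutes, because force develops slowly.

Now comes the step that matters most. Run the whole curve again in 1 µM nifedipine, having checked that it almost wipes out a KCl contraction.

Fit each curve with T = Tmax/[1 + (EL50/I)^s]. Here I is intensity, EL50 is the intensity giving half-maximal tension, and s is the slope. In aorta, expect nifedipine to move the curve roughly tenfold rightward while hardly lowering its top. Compute 1 − T(blocked)/T(control) along the curves. The highest intensity that still gives about 95% block is your ceiling, and you work underneath it. You may keep only a third of maximal force, and that is fine.

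ChR2 also carries protons, so don't go past 0.1 mW/mm² without showing that the cells aren't alkalinizing. Vessels lacking ChR2 won't warn you of either problem.

Then rerun the analogues on fresh segments, checking that they tolerate blue light. Include nifedipine, and turn the lamp down if much force survives it. Confirm the leaders with calcium current recordings, since other targets can also lower tension. Only then build your model.

The calcium route is an inference, and these guide values rest on one mouse line's aorta. Get your own pair of curves whenever the vessel, line, or rig changes.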